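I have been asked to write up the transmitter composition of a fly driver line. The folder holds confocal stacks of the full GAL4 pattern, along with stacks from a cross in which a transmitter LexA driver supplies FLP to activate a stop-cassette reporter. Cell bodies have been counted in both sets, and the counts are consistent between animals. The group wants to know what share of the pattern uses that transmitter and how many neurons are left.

My first impulse is to divide and subtract, but both operations assume that every intersection cell is among those counted in the parent. These flies have different genotypes and reporters. Any additional cells would raise my percentage and lower my remainder, however consistent the counts.

I will count the parent and the cholinergic, GABAergic and glutamatergic intersections under matched conditions, then add the three. A total clearly above the parent means overlap, outside cells or both, and GABA staining of each intersection will help me distinguish these. A matching total would not settle it, since missing cells can hide extra ones. I will also compare positions, projections and brightness, and look for leak without FLP.

The answer itself must come from the parent genotype. For each animal, I will divide cells positive for both reporter and transmitter marker by all reporter-positive cells, using GABA antibody or in situ probes for ChAT or VGlut. Until then, my write-up will list each count with its genotype, spread and sample size, without a share or remainder.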